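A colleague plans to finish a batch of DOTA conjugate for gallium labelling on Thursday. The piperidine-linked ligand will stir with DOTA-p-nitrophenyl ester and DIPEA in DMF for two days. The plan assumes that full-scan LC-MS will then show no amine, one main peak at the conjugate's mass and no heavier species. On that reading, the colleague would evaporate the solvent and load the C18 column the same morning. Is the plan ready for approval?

Purifying as soon as the amine is gone has one drawback with this reagent: it discards any conjugate carrying one to three additional p-nitrophenyl groups. When those show up, at 121.02, 242.04 or 363.06 above the product mass, a heat-tolerant ligand is normally given 3 hours at 70 °C first, which clears them, likely back to product.

The reading in this plan has a single main product peak and nothing heavier. Heating would therefore have nothing to clear. Approve the plan as written, and purify that morning.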